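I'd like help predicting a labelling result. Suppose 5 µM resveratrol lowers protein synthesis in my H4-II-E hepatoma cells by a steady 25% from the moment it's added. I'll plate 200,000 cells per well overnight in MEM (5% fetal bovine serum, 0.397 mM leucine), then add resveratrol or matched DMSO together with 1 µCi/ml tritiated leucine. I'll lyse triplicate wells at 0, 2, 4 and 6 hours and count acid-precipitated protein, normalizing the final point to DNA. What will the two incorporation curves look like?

Continuous leucine labelling works best in cells that keep most of their new protein and draw on a precursor pool of steady specific activity. It's worth checking both for a liver-derived line.

Your medium holds about 400 nmol of leucine per ml, while 200,000 cells should incorporate very roughly 5 to 10 nmol in six hours. Even allowing for some oxidation, depletion will be small. That much external leucine also equilibrates with the cell pool within minutes and limits dilution by leucine released from old protein, so you shouldn't see an appreciable lag.

Hepatoma cells do secrete proteins, which your lysates will miss, and some new protein is degraded quickly. These losses may bend the curves slightly, but they remove a similar fraction in both groups. Resveratrol would have to change that fraction substantially to distort the comparison, and nothing here suggests it does.

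DNA normalization could narrow the final gap if treated cells replicate more slowly. However, control DNA will rise by only roughly 20% in six hours, so modest slowing would shift the ratio by just a few percentage points.

You should see two nearly straight lines rising from the same low time-zero background, with the resveratrol slope about 75% of the DMSO slope. If the background-subtracted control reads 100, 200 and 300 at 2, 4 and 6 hours, treated wells should read about 75, 150 and 225. The absolute gap widens steadily, and the final value per unit DNA should be about 25% lower.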